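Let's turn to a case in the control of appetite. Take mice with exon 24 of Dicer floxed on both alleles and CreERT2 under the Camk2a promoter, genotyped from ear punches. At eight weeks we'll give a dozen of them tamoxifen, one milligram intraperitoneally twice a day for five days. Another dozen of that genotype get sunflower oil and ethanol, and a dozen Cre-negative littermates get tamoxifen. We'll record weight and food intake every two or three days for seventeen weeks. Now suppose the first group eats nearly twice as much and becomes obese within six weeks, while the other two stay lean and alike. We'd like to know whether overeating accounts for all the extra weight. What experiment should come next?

Extra weight can come from eating more, expending less, or both. A near doubling of intake could plausibly explain the obesity, but free-feeding records cannot exclude an accompanying fall in expenditure. Separating the two requires holding intake at the control level.

One concern is that CreERT2 may leak, deleting Dicer in some neurons of the vehicle group, which ear-punch genotyping would not reveal. To distort the comparison, that deletion would have to be extensive enough to alter feeding or weight. Yet the vehicle mice match the Cre-negative mice, which cannot recombine, so any leak is too small to matter for these outcomes. The lean Cre-negative group likewise excludes tamoxifen alone as the cause.

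A second concern is that rationing changes metabolism. Hungry mutants may eat a daily allowance quickly and then fast, altering fat storage and expenditure. This is small beside a twofold intake difference, but could blur a modest residual effect. Dividing the ration into several meals, mostly in the dark phase, and giving a control group the same schedule addresses it.

The next experiment should be pair-feeding. Induce a new cohort matched for sex and starting weight, and compare freely fed mutants, freely fed tamoxifen-treated Cre-negative littermates, and mutants given only what those controls ate the previous day, alongside the schedule-matched controls. House all groups singly at the same temperature, correct intake for spillage, and begin at induction, before weights diverge. Follow weight and fat and lean mass for at least six weeks. If pair-fed mutants track controls while freely fed mutants become obese, overeating accounts for essentially all the extra weight. If they still gain more weight or fat, there is an additional metabolic contribution, to be pursued with indirect calorimetry, activity and body temperature measurements.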